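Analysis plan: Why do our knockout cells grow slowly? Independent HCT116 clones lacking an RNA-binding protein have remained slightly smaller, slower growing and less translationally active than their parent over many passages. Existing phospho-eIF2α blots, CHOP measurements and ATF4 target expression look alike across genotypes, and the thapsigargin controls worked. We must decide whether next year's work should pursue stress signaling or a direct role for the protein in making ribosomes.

**Rationale.** The decision depends on whether the integrated stress response (ISR) is active, which our data leave open. Chronic, weak activation can escape every marker we measured, and detecting thapsigargin does not demonstrate the sensitivity needed. Dismissing the ISR now could lead us to mistake its effects for direct functions of the protein.

**Measurement.** We will transduce all lines with an ATF4 translation reporter, in which ATF4's two upstream open reading frames precede a red fluorescent protein. A separate copy of the same promoter will drive GFP for normalization. Transduction will stay below 50%, and sorting will be identical.

Lines will receive vehicle or the ISR inhibitor ISRIB (500 nM, 24 hours), with thapsigargin (250 nM, overnight) confirming inducibility. We will titrate these doses for HCT116. Flow cytometry will cover at least 5,000 single cells per sample on four days, with more days if variability requires.

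**Analysis.** R will equal the sample's median per-cell red/GFP divided by the same-day median for vehicle-treated parental cells. Days will be the replicates. For rescue, we will compare R among blue-positive cells expressing either the blue-tagged protein or the tag alone.

We will declare activation if R reproducibly exceeds 1 across clones and both ISRIB and rescue bring it toward parental values. We will inspect each channel to exclude an effect of falling GFP alone, and test the genotype-by-treatment interaction because parental cells may also respond to ISRIB. Validation of this approach is sparse, so we will apply no fold-change threshold and, if possible, check for increased ATF4 ribosome footprints without increased mRNA.

**Decision.** If the ISR is active, we will measure size, translation and growth separately after seven to nine days of ISRIB or vehicle in every line. Defects that improve will justify work on stress signaling. Those that persist will need another explanation, which may include ribosome production.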